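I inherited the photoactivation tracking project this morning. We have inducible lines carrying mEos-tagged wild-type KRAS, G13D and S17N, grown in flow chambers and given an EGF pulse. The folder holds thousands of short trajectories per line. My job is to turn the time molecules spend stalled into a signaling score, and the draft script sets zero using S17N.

I can't keep that zero. A stall means KRAS has bound something slow, and activators count too. S17N clings to SOS1, which after EGF spends around double the time trapped that the effector BRAF does. My inactive line could therefore outscore even G13D.

I'll take the baseline from serum-starved wild-type, track both partners through the same pulse, and measure activation separately by GTP pull-down. Labs disagree on how general this is, so I'll look for S17N pairing with SOS1 in two colors, then knock SOS1 down before calling it the cause.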